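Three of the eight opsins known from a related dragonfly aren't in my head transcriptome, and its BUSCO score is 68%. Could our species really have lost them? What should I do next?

Loss is possible, but your data can't show it yet. At 68% BUSCO, about a third of conserved genes are missing or fragmented, so three undetected opsins are unsurprising. I'd consider these explanations first:

- The transcripts may be fragmented or filtered out. Search the unfiltered assembly with tblastn using the relative's proteins, then search the reads with DIAMOND blastx. If reads match, assemble them and their mates separately.
- Similar copies may have been merged, especially among the duplicated long-wavelength opsins. Map reads back and look for consistent variants beyond what two alleles could explain. Build a gene tree too, since best BLAST hits can misassign paralogues.
- The genes may not be expressed in your sample. Dragonfly opsins differ strongly between larvae and adults and between eye regions, so check where and when the relative expresses those three.

Start with the read search, which should take an afternoon. If it finds nothing, try PCR on genomic DNA with primers within conserved exons, using an opsin you did find as a positive control, and sequence the products. RT-PCR from the appropriate stage or eye region will then test expression.

To claim a loss, you would want genomic evidence, ideally a disrupted gene or an intact region with the flanking genes present and the opsin absent. Until then, report them as not detected.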